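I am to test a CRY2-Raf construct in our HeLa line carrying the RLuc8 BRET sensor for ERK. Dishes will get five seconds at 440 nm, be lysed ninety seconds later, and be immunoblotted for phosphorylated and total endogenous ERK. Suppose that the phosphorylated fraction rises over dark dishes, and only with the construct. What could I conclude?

Could the treatment be acting on my means of detection? That can counterfeit a result, as when a mutation slows the chemistry used to trap a closed enzyme and closure itself gets blamed.

The wavelength and timing look familiar. Light near 440 nm dims RLuc8/coelenterazine-h for up to two minutes, lifting the yellow/cyan ratio as though the sensor had fired. For live BRET, I would use 100 ms at 490 nm.

But that error needs a signal made by the luciferase. Mine comes from antibodies binding denatured ERK, and the sensor's emission never enters the measurement. I could conclude that illuminating the construct increases ERK phosphorylation within ninety seconds. I will keep the 440 nm pulse and run the blots as planned.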